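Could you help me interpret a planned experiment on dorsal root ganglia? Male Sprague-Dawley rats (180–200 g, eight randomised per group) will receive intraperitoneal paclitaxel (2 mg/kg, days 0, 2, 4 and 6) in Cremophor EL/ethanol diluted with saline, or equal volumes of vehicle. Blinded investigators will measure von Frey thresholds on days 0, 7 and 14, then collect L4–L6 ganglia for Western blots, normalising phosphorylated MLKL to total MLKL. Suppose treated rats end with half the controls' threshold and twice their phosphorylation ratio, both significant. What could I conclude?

My first thought is the solvent, since Cremophor EL and ethanol can affect sensory nerves themselves. But the controls receive the same vehicle on the same schedule, so any such effect is present in both groups. To mislead me, it would have to interact strongly with paclitaxel or push thresholds to the bottom of the filament range. Neither seems likely with these small, diluted doses, and a twofold separation shows that the assay still had room to respond. The controls' change from day 0 will also show whether there was any appreciable drift.

Next I ask what these methods assume about the material. Von Frey testing is well established in rat hind paws, and L4–L6 ganglia supply those paws, so that fits. Phosphorylated MLKL, however, was established as a necroptosis marker largely in uniform cell cultures, where the signal comes from a known cell type and death can be checked alongside it. A ganglion contains neurons, satellite glia, Schwann cells and macrophages, and paclitaxel can recruit more macrophages. Normalising to total MLKL accounts for the amount of protein, but it cannot tell me which cells carry the phosphate. A modest population of strongly positive cells could plausibly double a low baseline ratio. That leaves the tissue-level result intact, although it limits what I can say about neurons.

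So I would conclude that this paclitaxel regimen causes mechanical hypersensitivity in male rats relative to vehicle, together with increased relative MLKL phosphorylation in lumbar ganglia at day 14. That is consistent with activation of necroptotic signalling. It does not yet show that neurons are dying or that MLKL causes the hypersensitivity. For those claims, I would localise phosphorylated MLKL with cell markers and a measure of cell death, then test whether blocking the pathway preserves withdrawal thresholds.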